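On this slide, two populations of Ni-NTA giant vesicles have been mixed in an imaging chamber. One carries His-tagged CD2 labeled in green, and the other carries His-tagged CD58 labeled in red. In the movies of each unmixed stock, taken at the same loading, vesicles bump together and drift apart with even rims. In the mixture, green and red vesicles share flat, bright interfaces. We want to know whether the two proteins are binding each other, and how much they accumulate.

When would a bright interface mislead us? It would do so if one protein could hold vesicles together unaided. Refolded, dye-labeled class I peptide-MHC can do that on these membranes, as can PD-L1, and then some contacts have nothing to do with a receptor.

But look at what we have. These coats are CD2 and CD58, and vesicles from either stock touch and separate without gathering protein. There is no self-adhesion to account for, so the ordinary reading is right: CD2 is binding CD58.

Go ahead and quantify it. In each channel, subtract the background, take the mean intensity at the interface, and divide by the sum of the intensities on the two free membranes. In the green channel, the red vesicle contributes almost nothing, so you are effectively dividing by the green vesicle's rim. A ratio of 1 means no accumulation, and a ratio of 3 would mean about three times the free density. Average within each preparation, repeat for at least three, and report the result as CD2–CD58 enrichment.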